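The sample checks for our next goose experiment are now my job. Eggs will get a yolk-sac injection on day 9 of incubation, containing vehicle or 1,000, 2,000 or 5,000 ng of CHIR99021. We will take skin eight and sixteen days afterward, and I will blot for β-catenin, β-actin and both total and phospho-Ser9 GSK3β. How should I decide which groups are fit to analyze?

Most people would start by requiring level total GSK3β across the lanes, and I could lose good groups that way. At eight days I should expect it to be low in treated skin. Requiring a decrease would fail too: at sixteen days I expect control levels with 1,000 or 2,000 ng and an overshoot with 5,000 ng. The reason for the fall is unknown, and it is unclear whether the recovery follows time since dosing or developmental stage.

So I will run replicates against vehicle from the same harvest, normalize GSK3β and β-catenin separately to β-actin, and check actin against a total-protein stain. Phospho-Ser9 and total will each be reported, since a moving denominator changes their ratio unaided. Neither will decide a pass.

Raised β-catenin is the criterion I will try, checking that it exceeds vehicle variation. At sixteen days it only tends to be raised, so I will have LEF1 and c-Myc antibodies ready for unclear results. Groups go forward on those downstream proteins, provided loading is comparable.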